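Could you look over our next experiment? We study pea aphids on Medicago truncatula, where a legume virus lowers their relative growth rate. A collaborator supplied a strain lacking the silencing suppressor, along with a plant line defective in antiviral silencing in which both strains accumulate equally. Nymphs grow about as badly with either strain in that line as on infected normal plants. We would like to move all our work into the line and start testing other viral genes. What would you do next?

Hold off on the move until you know why the nymphs are small in each case. A silencing defect can turn a plant that deters feeding into one that harms aphids which feed freely. Matching growth therefore cannot vouch for your line or dismiss the suppressor.

Grow both plant genotypes with each strain and a mock, and confirm titers. Weigh at least 24 day-old nymphs per group across five days, then across another interval on healthy normal Medicago. For each interval, use ln(end weight/start weight)/days. Recovery means regaining the rate of transferred mocks from the same genotype. Alongside this, collect 12-hour electrical penetration graphs from roughly 15 fresh adults per group, examining early and late phloem ingestion.

Deterred aphids ingest less and recover, whereas toxicity shows as sustained ingestion without recovery. Treat other results as undecided.

Then see which strain in your mutant reproduces the mechanism of intact virus in normal Medicago. If the deletion strain does, look for the trigger among the other genes. If the intact strain departs from it, your line may be exposing a suppressor activity irrelevant to normal infection. This reasoning comes from limited Arabidopsis work, so assume neither outcome in a legume.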